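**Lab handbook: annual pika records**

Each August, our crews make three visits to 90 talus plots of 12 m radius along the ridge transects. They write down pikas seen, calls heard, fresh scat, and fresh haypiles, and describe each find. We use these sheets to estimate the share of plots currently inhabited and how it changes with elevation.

1. Grade every find, because one sign type can be either conclusive or ambiguous. Mucus-bound fresh scat and confident sightings are conclusive. Loose scat and lone haypiles may be old, and calls may originate outside the plot.
2. Keep binary histories by sign and grade, because their reliability differs.
3. Fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s), where z is seasonal occupancy and p_s and f_s are each sign's true and false detection probabilities. Omitting f tends to inflate occupancy.
4. Fix f = 0 for conclusive finds, because confirmed plots make both rates estimable.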